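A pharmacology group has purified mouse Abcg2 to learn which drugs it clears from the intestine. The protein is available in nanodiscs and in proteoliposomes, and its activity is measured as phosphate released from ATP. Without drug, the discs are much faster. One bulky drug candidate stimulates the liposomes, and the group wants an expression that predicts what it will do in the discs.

Begin with the source of the phosphate. Some transporters cycle empty, at a rate v_empty, while a fraction f cycle with drug bound, at v_loaded. The assay sums both, so approximately:

v = (1 − f) × v_empty + f × v_loaded

Subtracting the drug-free rate gives:

v − v_empty = f × (v_loaded − v_empty)

Concentration sets f and therefore the size of the change. The sign depends only on which cycle is faster.

Stimulation in liposomes shows that the loaded cycle beats a slow empty one. If nanodiscs accelerate the empty cycle beyond the loaded one, the difference becomes negative, and the same drug lowers activity. The group therefore cannot carry the sign across systems. Nor does the equation make v_empty a ceiling, since a faster loaded cycle still raises v.

Human ABCG2 behaves this way. Topotecan, a transported substrate, stimulates it in liposomes but slows it in nanodiscs, where the smaller estrone-3-sulfate still stimulates. Hydrolysis requires the nucleotide-binding domains to close, which squeezes the drug cavity, and bulkier cargo probably delays that movement. The evidence covers few substrates, so size cannot settle the answer for the mouse protein. Determine it as follows.

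1. On one disc preparation, measure no drug, the candidate, a known stimulator and a known inhibitor. Start at 37 °C with 2 mM ATP, 10 mM MgCl₂ and 50 µM substrate.
2. Run a concentration series. As f approaches one, the rate approaches v_loaded.
3. Confirm the direction in an independent reconstitution.
4. Repeat in proteoliposomes and compare absolute rates as well as fold changes, because slowed discs can still outrun stimulated liposomes. Note any lipid differences, which may contribute.
5. Measure transport of the candidate itself before classifying it. Neither equation contains a term for molecules moved, and competition with a labeled substrate does not prove movement.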